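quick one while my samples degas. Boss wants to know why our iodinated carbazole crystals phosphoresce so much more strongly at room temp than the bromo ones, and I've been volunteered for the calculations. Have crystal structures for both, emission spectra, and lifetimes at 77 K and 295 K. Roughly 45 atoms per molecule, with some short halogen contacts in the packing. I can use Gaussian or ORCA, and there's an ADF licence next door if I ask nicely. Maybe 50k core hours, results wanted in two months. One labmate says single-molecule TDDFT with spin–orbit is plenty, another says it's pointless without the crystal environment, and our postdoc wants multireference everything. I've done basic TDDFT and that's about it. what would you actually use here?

I'd use TDDFT with spin–orbit coupling in ORCA, first on single molecules, then on dimers cut from the crystals. That tests both labmates' claims and fits comfortably within your budget. Skip multireference, since carbazole's low states rarely need it.

Start with your lifetimes, though. If the bromo lifetime collapses on warming while the iodo one holds up, thermal quenching is a large part of the answer. If both change similarly and the iodo one is shorter but brighter, faster emission or more efficient triplet formation is likelier. Integrating-sphere quantum yields would help a lot here.

Relax the hydrogens in the crystal geometries, then run Tamm-Dancoff PBE0 with about ten singlets and ten triplets, ZORA and matching all-electron triple-zeta bases (SARC-ZORA-TZVP on iodine). Avoid the usual def2 iodine core potential, which gives misleading couplings here. Compare S1–triplet gaps and couplings, the T1–S0 coupling and the T1 radiative rate. That rate converges slowly, so check it with 30 to 50 roots. If iodine is directly on the ring, make sure those include its lone-pair (nπ*) and carbon–iodine σ* states, the likely strong spin–orbit partners. PBE0 may put them too low and exaggerate their contribution, so check that your monomer iodo/bromo ratios hold with BHLYP or M06-2X.

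Repeat for three or four dimers per crystal, covering the halogen contacts and closest stack, and cross-check with CAM-B3LYP for spuriously low charge-transfer states. The most useful trick is to swap iodine and bromine within each packing, adjusting the bond lengths, which separates the atom's effect from the arrangement's. If dimers change little, the molecular explanation is enough for the radiative part. If the isolated triplet distorts strongly, optimize it inside frozen neighbours with QM/MM. Borrow ADF only if the radiative rates won't settle.

Allow two weeks for monomers, three for dimers and the rest for checks and writing. Aim for iodo/bromo ratios, since absolute nonradiative rates won't be reliable. Meanwhile, find out where your carbazole came from. Commercial material contains a trace isomer known to cause room-temperature afterglow, so compare with batches made from lab-synthesized carbazole before attributing everything to iodine.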